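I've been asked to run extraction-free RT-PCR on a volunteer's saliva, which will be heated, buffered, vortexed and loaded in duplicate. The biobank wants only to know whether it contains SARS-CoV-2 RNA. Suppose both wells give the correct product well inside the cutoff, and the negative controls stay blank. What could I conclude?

I'll be putting a crude mixture straight into a sensitive reaction, where bystanders can mask the target. In seawater dye assays, negatively charged surfactants hide positively charged ones, probably by pairing with them.

In saliva, stirred-up particles can delay amplification and produce false negatives, probably through inhibition. That is the reason for settling tubes for five minutes and taking supernatant, and even then viral signal can disappear while the human RNase P control survives. Labs' experiences differ, so anyone interpreting negatives should check their own assay.

But to mislead me, the effect would have to change my yes-or-no answer. It may well delay these wells, yet it cannot create the correct viral product. With blank controls, that product means the RNA is present. I'll vortex and load as planned and, given that result, report "detected" without repeating anything.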